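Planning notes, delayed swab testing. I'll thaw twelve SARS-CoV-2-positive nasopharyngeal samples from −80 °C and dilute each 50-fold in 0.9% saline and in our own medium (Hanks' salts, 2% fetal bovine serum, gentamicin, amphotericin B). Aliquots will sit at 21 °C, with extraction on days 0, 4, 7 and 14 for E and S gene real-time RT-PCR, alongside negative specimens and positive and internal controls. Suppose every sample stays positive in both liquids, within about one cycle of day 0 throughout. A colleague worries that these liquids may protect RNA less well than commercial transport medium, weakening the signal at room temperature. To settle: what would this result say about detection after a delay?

I picture the RNA as it thaws. Much of it is wrapped in nucleocapsid protein inside virions or cell debris. Thawing ruptures some particles, and exposed RNA meets nasal nucleases. The rest is diluted into roughly isotonic liquid, where it sits at 21 °C until lysis. Over days the virus may lose infectivity, but the assay needs only short intact stretches of RNA, which can last much longer.

Could these liquids protect it poorly? Saline has no stabiliser, and serum can bring its own RNases, so the colleague's concern is reasonable beforehand. But meaningful decay would appear as a rising Ct, with a tenfold loss costing about 3.3 cycles. Staying within one cycle means at most roughly a twofold loss, in two targets, over two weeks. The virus cannot replicate here to mask decay, and the negative and internal controls address contamination and inhibition. Commercial medium could hardly improve much on that flat line.

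I also wonder whether this RNA has an easier life than RNA on a fresh swab. Fiftyfold dilution thins out mucus, nucleases and microbes, and freezing may already have removed the most fragile material before day 0. That limits how exactly I can extrapolate. Still, real swabs are also diluted into liquid, and decay would have to be considerably faster to erase a signal several cycles clear of the cutoff. The practical exposure is mainly in specimens already near the detection limit.

I would read the result as good evidence that both saline and the homemade medium preserve E and S gene detection for up to 14 days at 21 °C, with no meaningful weakening under these conditions. It supports using either for delayed RT-PCR testing. It does not establish survival of infectious virus or stability in hot transport, and borderline positives could still occasionally drop out.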